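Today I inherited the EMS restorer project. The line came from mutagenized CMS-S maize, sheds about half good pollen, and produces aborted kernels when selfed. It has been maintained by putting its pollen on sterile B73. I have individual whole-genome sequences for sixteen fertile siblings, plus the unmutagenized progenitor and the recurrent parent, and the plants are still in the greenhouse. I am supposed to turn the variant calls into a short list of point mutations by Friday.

What catches my eye is that this line has always passed through pollen in S cytoplasm. Each generation was therefore also a selection for new restorers, and losing any of many genes will do. That applies to point mutations just as it does to transposon tags. Some of my sixteen could have excellent coverage and truly lack the mutation I want, so I need to allow for them before filtering.

First, I will remove variants present in the progenitor or recurrent parent and score the remaining heterozygous calls.

Second, I need a cutoff. I have no good exception rate for this stock, and it may be lower without active transposons, so I will start with e = 0.05 and correct it from later genotypes. Insisting on sixteen matches would lose the mutation with probability 1 − 0.95^16, a little over half. I add the binomial terms C(16, j) × e^j × (1 − e)^(16 − j) from j = 0 until the total passes 0.95. That happens at two, so I will accept fourteen of sixteen. Only about 0.2% of the father's unlinked heterozygous variants should get through.

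Third, I will check the crossing records. If these plants actually have different fathers, absences under one father could be a single event. I will rank by agreement and carry the near misses forward beside any perfect matches.

Fourth, I will genotype a larger family, recheck noncarriers by sequencing a PCR product, and cross them with known CMS-S heterozygotes. Normal ears mean a second locus, which does the candidate no harm. About half aborted kernels mean the plant has an allelic restorer without my variant, which is real evidence against it.

Fifth, I will pollinate a carrier with a normal-cytoplasm nonrestorer and score recombinants between linked variants for roughly 50% starch-filled pollen.

Last, I will seek independent alleles that restore pollen and fail to complement the kernel defect. Friday's list will be provisional until then.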